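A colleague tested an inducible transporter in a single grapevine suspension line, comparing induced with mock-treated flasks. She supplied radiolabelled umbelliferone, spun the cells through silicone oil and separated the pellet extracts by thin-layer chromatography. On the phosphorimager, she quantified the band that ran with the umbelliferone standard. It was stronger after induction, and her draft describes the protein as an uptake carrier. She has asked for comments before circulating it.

Count all the label in the pellet and in the supernatant before naming a direction. Plant cells readily glucosylate umbelliferone, and the product runs outside the band she measured. An exporter can shrink that larger store while the free compound increases, so a stronger band fits either direction.

She should use equal cell densities, include empty-vector cells given the same inducer, and freeze both fractions immediately. Quench-corrected scintillation counts, converted to moles, give parent plus conjugates in cells (C) and medium (M). She can then compare C/(C + M) between treatments, checking (C + M)/dose to exclude unequal losses. Scanning whole lanes, before and after complete β-glucosidase digestion, will show how much is glucoside.

If induction lowers retention and leaves more label outside, the evidence favours net export. The converse would support her draft. Unchanged retention with altered band proportions suggests a change in metabolism or compartmentation. How often the parent band misleads is unknown, and even these totals cannot reveal which form crosses the membrane. For now, she can claim only increased free umbelliferone.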